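**Handout: choosing a fusion**

A plant microscopist would naturally assume that two interacting proteins, each carrying part of a fluorescent protein, glow wherever they normally meet. With a tiny membrane protein, however, exchanging the parts can erase the signal from an entire compartment, possibly by covering a targeting signal.

Microbiologists likewise attach a reporter enzyme to see whether a bacterial protein enters host cells. Some proteins arrive efficiently only with the reporter at one particular end, perhaps because the other placement disturbs a signal or folding.

In both cases, a construction choice masquerades as a property of the protein.

**Exercise**

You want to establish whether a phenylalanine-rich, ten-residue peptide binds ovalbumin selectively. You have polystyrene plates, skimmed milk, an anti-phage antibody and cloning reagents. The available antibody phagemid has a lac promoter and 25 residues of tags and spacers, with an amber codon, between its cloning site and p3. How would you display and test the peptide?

**Solution**

Like the fluorescent fragment and the reporter, the linker is an addition that could change the verdict. It is more than twice the peptide's length.

Here the known error is extra binding. A hydrophobic peptide combined with such a linker can stick to blocked wells and be wrongly rejected, even though control clones are clean. The cause is unresolved and the evidence narrow, but it supports shortening the connection, whereas the earlier cases call for moving the label.

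Build signal peptide, peptide, three alanines, then p3. Delete the tags and amber codon by inverse PCR, since anti-phage detection needs no tag. Titrate long and short versions at equal virion concentrations on ovalbumin and milk-only wells, including both peptide-free vectors. If shortening lowers background and preserves ovalbumin binding, adopt the short construct.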